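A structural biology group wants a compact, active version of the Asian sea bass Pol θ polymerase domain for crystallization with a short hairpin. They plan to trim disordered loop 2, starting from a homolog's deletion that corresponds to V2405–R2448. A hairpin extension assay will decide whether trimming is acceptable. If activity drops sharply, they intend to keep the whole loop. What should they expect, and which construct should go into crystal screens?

Move the deletion endpoint so that R2448 stays in the protein. This arginine belongs to the hinge that contacts the primer, and removing it severely impairs hairpin extension. The original design would therefore fail the activity test and persuade the group to keep a loop body that this reaction does not need.

Prepare the one-residue add-back ΔV2405–M2447 and the interior deletion ΔP2402–P2441 alongside the original. Titrate each against wild type at 0.5–500 nM, using 1 μM hairpin with a poly-dT template, 100 μM dATP and 5 mM MgCl2 for 5 minutes at 37°C. Do not select by DNA binding, which can be normal in the impaired protein.

Expect roughly wild-type activity from both hinge-sparing constructs, although this assay could miss modest changes in rate or processivity. The result supports trimming for hairpin work, without guaranteeing crystals or establishing competence in lesion bypass or end joining. Confirm the activity, then send whichever hinge-sparing protein purifies better into the screens.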